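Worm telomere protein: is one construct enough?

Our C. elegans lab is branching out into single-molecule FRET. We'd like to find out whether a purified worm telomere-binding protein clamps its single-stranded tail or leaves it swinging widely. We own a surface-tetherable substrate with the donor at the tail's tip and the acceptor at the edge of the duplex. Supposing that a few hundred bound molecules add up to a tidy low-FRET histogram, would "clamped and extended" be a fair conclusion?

**Best answer:** That histogram wouldn't justify it. Human POT1 on a four-repeat overhang gives a tidy low peak with more than half its molecules fluctuating. Its largest upward swings also roughly double when the acceptor moves from the duplex edge to 4.5 base pairs inside. Should your protein share those habits, pooling would hide its motion and your label would understate the swings.

Use the substrate you own first. Remove free protein, film at 100 ms per frame, and inspect each molecule for mirror-image donor and acceptor changes.

If you see them, compare bare DNA, vary the free protein concentration, and add ten-fold excess competitor DNA for 30 minutes. A lasting bound signal and concentration-independent fluctuations mean movement within the complex. Because you care how wide the swings are, then compare an acceptor four to five base pairs inside, measuring each construct's bound baseline.

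If traces are flat, that site is also the first thing to try, with no guarantee that it will reveal anything for a worm protein. Put any new swings through the same controls. If both stay flat, write "no motion detected with these labels at 100 ms."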